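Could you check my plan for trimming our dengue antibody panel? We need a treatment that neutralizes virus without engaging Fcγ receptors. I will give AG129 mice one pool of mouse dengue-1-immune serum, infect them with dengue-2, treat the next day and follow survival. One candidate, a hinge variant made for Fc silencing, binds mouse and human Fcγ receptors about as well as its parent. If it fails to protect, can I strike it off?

Your hinge variant still binds Fcγ receptors, so it is not silenced. It can carry virus into receptor-bearing cells whenever its concentration falls below the neutralizing range, which is the very hazard the modification was meant to remove.

A failure against one serum deserves a second look when the antibody is properly silenced. In interferon-receptor-deficient mice with dengue-2, some such antibodies fail against a mouse immune serum yet protect against a human one. For those, you would compare mouse and human sera in culture before discarding anything. Here the defect belongs to the molecule, and changing the serum cannot repair it. Even good survival would leave it outside your specification.

Follow ordinary triage. Record the receptor binding as the reason for rejection, and confirm that the other candidates lack it, using the unmodified parent and a known silent antibody as references. If the variant's binding region is valuable, rebuild it on another silenced Fc and enter that as a new candidate. Strike off the present version now, without spending mice or extra sera on it.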